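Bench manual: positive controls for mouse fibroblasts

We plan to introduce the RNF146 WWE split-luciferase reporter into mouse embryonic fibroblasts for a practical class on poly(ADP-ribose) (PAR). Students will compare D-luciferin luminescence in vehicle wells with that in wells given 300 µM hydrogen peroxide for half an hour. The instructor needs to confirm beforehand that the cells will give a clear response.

1. Test vehicle and twofold peroxide steps across 3–400 µM. High doses can suppress this reporter's signal, so 300 µM alone might hide a good response, and the fibroblasts' window is unknown.
2. Treat a matched nonbinding R163A WWE line identically to check for PAR-independent light changes.
3. Include separate wells with 500 µM methyl methanesulfonate, since some cells respond poorly to peroxide.
4. Divide each line's readings by its vehicle value. A rising sensor with an unchanged mutant indicates PAR.
5. Give the class a dose on the upward slope, or methyl methanesulfonate if only that works.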